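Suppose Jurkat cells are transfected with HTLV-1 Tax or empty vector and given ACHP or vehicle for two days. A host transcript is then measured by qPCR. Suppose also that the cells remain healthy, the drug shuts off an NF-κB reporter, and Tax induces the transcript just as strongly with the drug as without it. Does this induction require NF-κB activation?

Start with what produces the measurement. Write induction as I = f(T, N), where T is the amount of Tax protein and N is NF-κB activity. Vehicle gives f(T₀, N₀), and the drug gives f(T₁, N₁). Their ratio, R, splits into two factors:

R = [f(T₁, N₀) / f(T₀, N₀)] × [f(T₁, N₁) / f(T₁, N₀)]

The first is the effect of changing Tax alone. The second is the effect of blockade at equal Tax.

Inhibiting NF-κB lowers Tax protein in transfected Jurkat cells, so a small R could come from either factor. Laboratories do not all find the same loss, so anyone facing a small R should blot their own cultures and, if Tax is down, try measuring uninhibited induction at that lower level.

Here, however, the transcript stays fully induced while the reporter confirms blockade. Losing Tax creates a false appearance of dependence by reducing induction, and there is no reduction to explain. No Tax titration is needed. Calculate fold induction against each empty-vector control as usual, and conclude that it does not require the NF-κB activation that ACHP blocks.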